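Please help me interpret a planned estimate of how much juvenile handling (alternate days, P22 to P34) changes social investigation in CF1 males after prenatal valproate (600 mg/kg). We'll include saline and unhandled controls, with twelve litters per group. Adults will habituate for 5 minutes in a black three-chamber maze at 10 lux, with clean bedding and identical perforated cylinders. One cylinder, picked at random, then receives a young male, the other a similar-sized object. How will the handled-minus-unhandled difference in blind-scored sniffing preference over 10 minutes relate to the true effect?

The three-chamber test was developed largely with inbred mice such as C57BL/6J. It relies on animals exploring freely, smelling a stranger through openings, and being visible to the scorer. CF1 mice are outbred albinos with poorer vision, but close investigation depends mainly on smell and touch. Dim lighting limits their light aversion, and white coats stand out against black walls. Poor vision would have to prevent them from finding the cylinders, which is unlikely in a small, already explored maze.

A side preference could distort an individual's score. To create a group difference, however, the favoured side would need to coincide with the stranger more often in one group, and random placement prevents that systematically. A preference strong enough to keep mice in one chamber could compress the effect, but identical cylinders, clean bedding and dim light give little reason for one. Side preference should therefore mostly add scatter.

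The handled-minus-unhandled difference among valproate males should be an approximately unbiased estimate of handling's true effect on sniffing preference, with uncertainty calculated using litter as the unit. Subtracting the corresponding saline difference estimates how much of that effect is specific to valproate exposure.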